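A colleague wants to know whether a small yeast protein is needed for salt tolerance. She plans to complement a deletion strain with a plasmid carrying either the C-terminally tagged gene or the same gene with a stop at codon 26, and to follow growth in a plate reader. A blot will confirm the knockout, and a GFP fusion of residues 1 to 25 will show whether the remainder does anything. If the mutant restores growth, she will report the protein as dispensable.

An allele can lose its band and keep its activity. Puumala virus NSs expressed from a plasmid does so with a stop at codon 21: it inhibits an interferon reporter at least as strongly as wild type, presumably through the peptide that remains. A tagged copy of that peptide is nevertheless inactive. Should her yeast gene behave similarly, both of her checks would pass, and she would dismiss a protein that matters.

The plan chiefly needs an allele that makes nothing. She should put a stop at codon 2 in the same plasmid and blot for shorter products from downstream starts. She should then grow that strain in salt alongside wild type, empty vector and the exact codon 26 mutant, with its downstream sequence intact and nothing joined to its peptide, and repeat with fresh transformants. Better growth with the codon 26 stop than with the codon 2 stop means that it is not null, regardless of the GFP fusion.

I recommend adding the codon 2 strain and judging the protein's necessity from its growth.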